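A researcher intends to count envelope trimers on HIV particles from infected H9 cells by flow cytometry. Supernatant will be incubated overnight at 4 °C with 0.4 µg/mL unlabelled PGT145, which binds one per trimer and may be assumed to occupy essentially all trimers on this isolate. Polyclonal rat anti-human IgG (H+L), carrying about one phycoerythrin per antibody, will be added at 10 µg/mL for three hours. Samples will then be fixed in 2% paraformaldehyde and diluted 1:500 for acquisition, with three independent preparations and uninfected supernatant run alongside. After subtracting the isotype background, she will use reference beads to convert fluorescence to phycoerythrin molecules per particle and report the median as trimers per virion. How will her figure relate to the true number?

The beads convert fluorescence into phycoerythrin molecules. Equating that with trimers requires one primary per trimer, one fluorophore per secondary and one secondary per primary. The first two are given, but the third is doubtful, because a polyclonal anti-IgG (H+L) recognises many sites across both heavy and light chains.

An average of just two secondaries per primary would double the count. Bulky phycoerythrin limits packing, but sparse HIV spikes leave each bound PGT145 well exposed, so roughly two to four is plausible. Nothing cancels this factor: the beads never undergo the two-step staining, and isotype subtraction and uninfected supernatant address only background.

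Unbound PGT145 could work the other way by consuming secondary, since there is no wash. However, the secondary is in 25-fold excess by mass, or roughly tenfold in moles if its stated mass includes phycoerythrin. Ample reagent should remain for multiple binding over three hours.

Her figure will therefore overestimate trimers per virion, probably by roughly two- to fourfold, although it remains useful for comparing identically stained samples. It should be reported as phycoerythrin molecules per particle. An absolute count requires PGT145 directly labelled 1:1 with phycoerythrin, or a measured secondary-to-primary ratio from standards carrying known amounts of similarly exposed human IgG.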